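A whole cluster of genes can vanish from the assembled genome of a GC-rich bacterium, even after deep sequencing. Software that starts from short reads inherits their gaps, possibly left by library bias or collapsed repeats. Assembling long reads separately can restore the cluster.

Plant geneticists meet something similar when cloning transcripts. One primer can favour a minor form in every replicate, probably because the forms have different leader sequences, while another primer reverses the majority. In both cases, ease of recovery passes for abundance.

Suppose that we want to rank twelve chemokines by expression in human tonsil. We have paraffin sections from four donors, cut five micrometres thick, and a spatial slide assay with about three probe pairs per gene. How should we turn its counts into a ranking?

Each probe, like a primer, must recognise its own stretch of sequence, and further sequencing only resamples what it caught. A chemokine with poor probes would sink in the ranking, as the gene cluster drops from the assembly. Here, though, alternative readings are already in the data.

In the related single-cell assay, 10x Flex, a gene's probes can differ more than a hundredfold, leaving one to supply nearly everything. On slides this is a suspicion to test. Take the probe-level counts from spots under tissue, pool the donors, and average each probe, zeros included. Divide by the highest mean for that gene. If the ratios are similar, there is little to filter. Otherwise, try dropping probes below 0.2 and averaging the rest before normalising. This has no proven accuracy advantage, so compare it with ordinary sums and flag any chemokine that changes place.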